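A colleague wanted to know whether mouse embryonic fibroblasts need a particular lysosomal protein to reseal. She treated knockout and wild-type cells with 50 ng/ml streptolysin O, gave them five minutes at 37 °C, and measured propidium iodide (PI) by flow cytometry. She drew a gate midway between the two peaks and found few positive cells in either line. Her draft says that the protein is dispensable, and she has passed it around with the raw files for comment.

Her experiment argues against gross failure, but it leaves a partial defect open. Incompletely resealed cells take up a small amount of PI and appear as a right-shifted dim peak or an intermediate population. Her gate counts them as repaired. A light dose and five minutes of recovery may also give a slow knockout time to finish.

She can regate her files now if they include no-toxin controls, but she should also repeat the experiment as follows.

1. Bind the toxin for five minutes on ice at several doses from 50 to 300 ng/ml, adjusting for the batch. Prepare no-toxin and calcium-free tubes for each line.
2. Warm the repair samples to 37 °C with calcium for just one to two minutes, then put them back on ice. Keep a five-minute set to help separate delayed repair from lasting failure.
3. Add PI after chilling, and stain every tube for five minutes. Dye added earlier would mark cells that went on to reseal.
4. Move the gate to the top edge of the no-toxin negative peak, at about its 99th percentile with dead cells excluded. Check both lines' baselines and keep the gate constant across doses. This is the step that gets slightly leaky cells counted.
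5. For each dose, report the percentage incompletely resealed as 100 × (P − P₀)/(100 − P₀). P is the percentage above the gate with toxin, and P₀ is the percentage without it.
6. Overlay the histograms and record the dim peak's median. List intermediate and bright cells separately, letting the calcium-free peak define bright.

The most informative doses are those at which wild-type cells mostly reseal but are starting to fail. She should confirm similar permeabilization without calcium, including at a nonsaturating dose, because heavier wounding can resemble poorer repair.

This approach has a narrow evidence base and mixed results elsewhere, so she should check her conclusion by imaging attached cells.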